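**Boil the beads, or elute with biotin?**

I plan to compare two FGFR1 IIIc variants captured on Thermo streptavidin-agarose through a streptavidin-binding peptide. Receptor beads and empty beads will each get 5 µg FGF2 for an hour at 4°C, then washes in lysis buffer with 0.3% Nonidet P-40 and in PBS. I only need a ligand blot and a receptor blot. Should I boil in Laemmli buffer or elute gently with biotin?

**Best answer**

Boiling strips a support of everything, so it matters whether the support collects your analyte unaided. When it does, that extra material joins every lane and makes different samples look alike. FGF1 can do this on your resin, lending apparent activity to receptors that have none.

The trouble requires a ligand that sticks heavily to the beads, however, and yours is FGF2. It is more basic than FGF1, yet with that dose, resin and washing, its recovery depends on the receptor.

So boil as usual, since a blot has no need of native complexes. Probe for both proteins, subtract the empty-bead lane that you already have planned, and divide by captured FGFR1.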